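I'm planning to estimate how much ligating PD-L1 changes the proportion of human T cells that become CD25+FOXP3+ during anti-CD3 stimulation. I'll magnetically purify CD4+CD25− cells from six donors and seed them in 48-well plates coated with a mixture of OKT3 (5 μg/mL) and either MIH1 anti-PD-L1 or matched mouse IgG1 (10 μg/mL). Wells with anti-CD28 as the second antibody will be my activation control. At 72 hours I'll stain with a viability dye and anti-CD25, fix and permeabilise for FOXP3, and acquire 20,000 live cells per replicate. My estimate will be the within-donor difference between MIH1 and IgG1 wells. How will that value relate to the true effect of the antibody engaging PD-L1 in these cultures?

Antibodies adsorb to polystyrene largely nonspecifically, and in a mixture they compete for limited surface. At 15 μg/mL total, the second antibody may well reduce the amount of OKT3 bound, which is worth considering because T cell receptor signal strength affects FOXP3 induction.

To bias your estimate, however, MIH1 would have to exclude substantially more or less OKT3 than the control does. Both are mouse IgG1, applied at the same concentration and the same 2:1 ratio to OKT3. Individual monoclonals adsorb a little differently, but there is no particular reason to expect a large gap. Both sets of wells should deliver similar anti-CD3 stimulation, so the competition is already built into your baseline.

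Your within-donor difference should therefore be a fair estimate of the effect of MIH1 engaging PD-L1 under these conditions. Counting error with 20,000 cells is at most roughly half a percentage point per difference, so donor and well variation will probably dominate. Report the mean of the six paired differences in percentage points, with its confidence interval.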